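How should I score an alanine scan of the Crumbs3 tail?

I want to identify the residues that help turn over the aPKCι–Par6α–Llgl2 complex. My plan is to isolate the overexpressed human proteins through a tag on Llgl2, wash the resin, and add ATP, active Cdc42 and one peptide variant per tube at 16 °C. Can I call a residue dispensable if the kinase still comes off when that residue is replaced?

Best answer: Not with that setup. ATP alone frees most of the kinase within minutes, so even an inactive peptide would pass.

First load the resin with 10 μM ADP and 10 mM MgCl₂, which makes efficient release depend on the regulators. Then add 100 μM ATP, 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM peptide, and sample over 15 minutes at 16 °C. Include ATP-only and no-peptide tubes. Once ATP alone leaves most kinase bound and the wild-type mixture clears it, score your variants between the no-peptide and wild-type values.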